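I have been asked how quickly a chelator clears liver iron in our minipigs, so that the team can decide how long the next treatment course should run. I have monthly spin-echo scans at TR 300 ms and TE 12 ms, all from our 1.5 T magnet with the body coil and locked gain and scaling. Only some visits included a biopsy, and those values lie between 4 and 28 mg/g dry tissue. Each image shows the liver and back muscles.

A clearance rate rests on differences between iron estimates, so scatter in my calibration could bury a modest monthly fall. My reflex is to divide liver by muscle. But what would that cancel? Our settings never moved. I would mostly be adding muscle variability to every time point, and short TR with iron under about 34 mg/g is where that hurts most. Perhaps muscle's long T1 leaves its signal weak, though that is untested. At TR 1200 ms I might gain a little from dividing. Here I will start with liver alone.

First I will confirm the settings in the scan records and look at the phantom log for drift. Any change of gain, coil or scaling would send me back to a reference or to relaxometry.

Next I will draw a region of about 10 × 10 mm in even liver on a central slice, clear of vessels and artifacts, and call its mean S. I will record a matching paraspinal region for comparison.

For the biopsy visits, I will fit ln(iron) = a + b × S, leaving S untransformed and expecting b to be negative. Passing–Bablok regression would suit independent pairs. My pigs recur, so I need a mixed model with a random animal effect and residual variance that changes with signal.

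Then I will fit the ratio the same way, adopting it only if it leaves smaller residuals across our range. Rank correlation cannot settle this, because equally good ordering can hide unequal precision.

The evidence for skipping muscle is slim, so I will also withhold each pig in turn and plot its percentage differences from biopsy.

Finally, assuming liver alone holds up, I will convert every scan with exp(a + b × S), estimate each animal's decline over time, and carry the calibration uncertainty into the course length I recommend.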